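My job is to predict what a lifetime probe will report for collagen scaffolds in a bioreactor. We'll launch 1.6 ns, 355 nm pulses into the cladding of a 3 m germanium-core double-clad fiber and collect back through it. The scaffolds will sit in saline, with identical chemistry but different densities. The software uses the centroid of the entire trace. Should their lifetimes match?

I notice that the scaffold isn't the only thing being excited. Any other emitter in the band gets counted as sample, and it matters most when the sample is faint. I remember that a fluorescent inhibitor can make cells look reporter-positive in a cytometer, complete with a convincing dose response.

The fiber could give me an equally convincing density response. Its light would arrive early and make up more of a sparse scaffold's trace. I therefore suspect that sparse scaffolds will read shorter, and we'd wrongly infer altered collagen.

What helps is a particular finding about tissue probes of this type: with a cladding launch, the glow comes mostly from the launch end, and about 1.6 m can put the sample's pulse clear of it. My 3 m should give a round trip near 30 ns. I'll confirm that by comparing saline with a scaffold, then gate from just before the second pulse rises through five to seven lifetimes. The blank should be flat there, and backing the tip away should leave the gated lifetime unchanged.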